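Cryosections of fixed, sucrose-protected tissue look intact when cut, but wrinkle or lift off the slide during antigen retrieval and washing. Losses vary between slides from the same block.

This is most likely weak adhesion from uneven drying or slide quality, which hot retrieval then exposes. Use fresh charged slides, such as Superfrost Plus, and dry sections for one to two hours at room temperature, then 30 minutes at 37 to 50°C.

- Trapped moisture is the first suspect. Give every slide the same drying time, and let frozen boxes warm before opening.
- Retrieval may be too harsh. Replace boiling with pH 6 citrate in a water bath at 80 to 85°C for 20 to 30 minutes, and cool slides in the buffer. High-pH EDTA lifts more sections.
- Folds and bubbles let liquid underneath. Collect sections flat onto room-temperature slides, and for future blocks, blot off sucrose and soak in OCT for 30 minutes before freezing.
- Washing can peel loose edges. Move slides gently between jars without shaking.

To tell these apart, compare usual and extended drying, each with usual and gentle retrieval, on duplicate slides of adjacent sections. Include one without retrieval, since many antibodies don't need it on cryosections.

If sections still lift, post-fix the dried slides in 4% PFA for 10 minutes or try chrome alum gelatin coating. For stubborn tissue that holds together well, stain 30 to 40 µm sections free-floating.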